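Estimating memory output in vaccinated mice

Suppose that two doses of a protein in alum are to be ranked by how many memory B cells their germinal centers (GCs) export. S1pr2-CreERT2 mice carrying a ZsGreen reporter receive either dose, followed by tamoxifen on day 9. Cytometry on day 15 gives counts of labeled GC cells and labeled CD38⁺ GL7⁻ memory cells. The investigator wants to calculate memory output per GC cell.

The ratio is meaningful only if its numerator counts GC descendants. Throughout the response, this driver also labels activated B cells that enter memory directly. These can supply about half the count, roughly doubling apparent output, and postponing tamoxifen does not remove them.

The remedy is to record proliferation, since GC cells divide extensively. Use mice that additionally carry Vav-tTA and Col1a1-tetO-H2B-mCherry. On day 6, inject 2 mg doxycycline intraperitoneally, then provide 1 g/L in water with 5% sucrose for six days. Synthesis of mCherry stops, and each division halves its signal. In each animal, set a boundary between bright follicular cells and dim GC cells. Divide the number of ZsGreen⁺ mCherry-low memory cells by the number of ZsGreen⁺ GC cells.

Counting only switched cells misses half or more of the true output, and counting antigen binders can favor GC-independent cells.

Division remains a proxy for origin, and laboratories report mixed findings. At both doses, verify that nearly all GC cells are dim and that bright memory cells are almost entirely unswitched.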